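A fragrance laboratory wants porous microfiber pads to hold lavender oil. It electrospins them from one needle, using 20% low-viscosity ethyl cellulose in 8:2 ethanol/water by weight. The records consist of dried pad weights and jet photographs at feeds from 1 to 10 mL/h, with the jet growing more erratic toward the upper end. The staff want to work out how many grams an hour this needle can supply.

Output equals feed rate times polymer mass per volume times collected fraction, so large gains require faster feeding. Residence time at the tip varies inversely with feed, so fast flow should reduce clogging. In flight, ethanol loss enriches the jet in water, which may precipitate fibers before they dry. Instability at 10 mL/h therefore need not persist.

This mechanism is unproven, so test 30, 60, 100, and 150 mL/h in a fume hood with a grounded collector. At 100–150, expect a retracted cone, steady jetting, and porous, bead-free microfibers, more uniform than at 1 mL/h. Confirm this microscopically.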